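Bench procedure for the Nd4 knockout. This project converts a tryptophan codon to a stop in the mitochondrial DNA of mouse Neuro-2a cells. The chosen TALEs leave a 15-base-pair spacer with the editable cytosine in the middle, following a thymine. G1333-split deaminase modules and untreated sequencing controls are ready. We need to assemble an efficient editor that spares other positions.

1. Mark the heavy strand as the target, because tryptophan conversion edits Nd4's noncoding strand.

2. Clone G1333-C onto the TALE recognizing the light strand, and G1333-N onto the other. Placing the C-terminal half on the target strand's TALE seems natural but usually edits less.

3. Check against the swapped pair after a week, as supporting evidence is narrow.

4. When mitochondrial off-target editing exceeds controls, use T2A linkage, a 3′ hammerhead ribozyme or both. Making less editor can restore background levels, but confirm that enough stop codons still form.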